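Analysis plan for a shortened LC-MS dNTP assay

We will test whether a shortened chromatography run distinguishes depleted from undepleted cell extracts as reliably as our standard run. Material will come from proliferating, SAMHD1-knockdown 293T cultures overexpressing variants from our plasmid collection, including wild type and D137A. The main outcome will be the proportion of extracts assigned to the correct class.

Reference classes. Wild type will supply depleted extracts, while empty vector and the hydrolase-dead mutant D207N will supply undepleted ones. D137A will receive no class in advance. Its reported biochemical defects suggest an undepleted sample, but its overexpression in these cells gives dNTP levels between vector and wild type. Labelling it undepleted could turn correct detections into apparent false positives.

Local verification. Because laboratories are not in agreement about D137A, we will determine its status with the standard run. All four constructs will be transfected in three independent experiments. Each 48-hour sample will provide both a dATP value per million cells and a SAMHD1 immunoblot.

Batch acceptance. A batch will be analysed only when the standard run shows reduced dATP with wild type and agreement between D207N and vector.

Assignment. D137A will be recorded as depleting if it reduces dATP, and as non-depleting if it matches vector with protein abundance close to wild type. Its agreement between runs will be reported separately.

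Primary analysis. We will calculate the false-positive rate from the D207N and empty-vector extracts alone.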